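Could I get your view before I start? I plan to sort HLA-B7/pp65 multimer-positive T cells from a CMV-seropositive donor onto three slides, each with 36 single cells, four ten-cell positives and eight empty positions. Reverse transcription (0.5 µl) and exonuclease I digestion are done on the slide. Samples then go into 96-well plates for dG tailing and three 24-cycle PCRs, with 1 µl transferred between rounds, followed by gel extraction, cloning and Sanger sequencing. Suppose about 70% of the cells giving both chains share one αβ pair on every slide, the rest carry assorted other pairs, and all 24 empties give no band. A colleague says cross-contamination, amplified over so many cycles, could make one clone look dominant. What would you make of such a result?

I'd start by asking what contamination would have to do to produce this pattern. Seventy-two cycles can certainly turn a few stray molecules into a band, and open transfers provide opportunities. But stray template or old amplicon cannot tell which positions received a cell. To account for the shared pair, it would have to deliver both chains to a large fraction of cell positions on all three slides while missing every empty, where it would face no competing template. Zero out of 24 puts the rough upper 95% limit on detectable contamination at 12% per position. Even at a rate of 30%, the chance of all the empties staying clean is about one in 5,000. Provided they are interspersed and carried through every step, that explanation fails.

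Next I wonder about gel extraction and cloning, which the empties never reach because they give no band. A contaminant entering there would have to outcompete an abundant genuine product, repeatedly and in both the α and β preparations. That could explain an occasional misassigned colony, but hardly the same dominant pair across three slides, with other cells yielding their own distinct pairs.

Could one receptor simply amplify better? Each cell is counted once, however bright its band, and dG tailing avoids the bias of V-specific primers. Differences in transcript abundance could still shift the proportion among successful cells somewhat, but turning a minor clone into 70% would require a several-fold recovery advantage, which I have no reason to expect.

I would therefore read this as a real dominant clonotype, making up roughly 70% of the multimer-positive cells that yielded both chains, alongside a more diverse minority. Such focusing is typical of CMV memory responses, including those to B7/pp65. Your controls answer your colleague's concern, and I would go ahead as planned.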